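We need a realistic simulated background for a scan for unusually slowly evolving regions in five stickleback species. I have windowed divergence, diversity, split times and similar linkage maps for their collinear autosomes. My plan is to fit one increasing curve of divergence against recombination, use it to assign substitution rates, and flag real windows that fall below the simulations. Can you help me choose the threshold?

Validate the curve before choosing a threshold. Its rise may come from chromosome ends, while substitution in the interior decreases with recombination. You would then overpredict divergence in high-recombination interior windows and flag ordinary ones.

1. Map divergence along each autosome at increasing split depths. Separate the ends only if that is where the excess builds.
2. Calculate every pair's covariance between divergence and recombination for the entire autosome and its central half, checking several borders near the upturn.
3. Fit covariance against split time. Half the slope estimates the covariance of substitution rate with recombination. Resample shared blocks for intervals.
4. Assess exon density and GC as explanations. Compare the change with living species' diversity–recombination covariances to judge whether larger ancestral populations could suffice.
5. If the central covariance becomes steadily more negative, model ends and interiors separately. Require simulations to reproduce both trends, then take your threshold from their lower tail.

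That decline could reflect purifying selection, so do not automatically encode it as reduced mutation. Support across labs is mixed, so confirm the reversal in your fish first.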